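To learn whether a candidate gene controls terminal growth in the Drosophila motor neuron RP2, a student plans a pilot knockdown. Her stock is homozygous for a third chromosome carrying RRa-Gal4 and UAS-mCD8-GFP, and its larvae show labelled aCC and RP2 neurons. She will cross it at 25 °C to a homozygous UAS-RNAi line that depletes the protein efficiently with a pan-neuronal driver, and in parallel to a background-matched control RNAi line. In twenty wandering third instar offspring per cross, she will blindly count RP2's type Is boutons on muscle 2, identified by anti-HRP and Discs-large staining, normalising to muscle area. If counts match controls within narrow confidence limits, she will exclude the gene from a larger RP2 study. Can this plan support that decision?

Excluding the gene requires both a sensitive measurement and real depletion in RP2 while its terminal grows.

The measurement is adequate. Discs-large distinguishes type Is from Ib boutons, blinding limits bias, normalisation accounts for muscle size, and narrow confidence limits address power. The matched RNAi line controls for background and for engaging the RNAi machinery.

Depletion is less secure. Success with a pan-neuronal driver shows that the hairpin works, but its effect depends on how much Gal4 a particular cell makes, and when. The evidence for RRa-Gal4 comes from homozygous larvae with two copies each of driver and reporter. The offspring will have only one driver copy, shared between the reporter and the hairpin. This eve-derived driver can be weak and variable in larvae, so some RP2 neurons may express little or none.

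The GFP also needs careful interpretation. Membrane-bound mCD8-GFP is stable and can remain visible after Gal4 activity has declined. Labelling therefore does not establish sustained knockdown through the larval stages, when most boutons are added.

Finally, anti-HRP and Discs-large reveal terminals whether or not the driver was active. Unaffected neurons would be counted alongside any depleted ones, pulling the mean towards the control. Narrow limits could then describe a failed knockdown very precisely, and no planned control would reveal it.

The plan therefore cannot support exclusion as written. The student should make the cross with two additions: score only GFP-positive RP2 terminals in both genotypes, and stain for the target protein in labelled RP2 neurons of early and wandering larvae against controls. Matching counts justify dropping the gene only if strong depletion is confirmed. Otherwise, it should remain on the list as untested.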